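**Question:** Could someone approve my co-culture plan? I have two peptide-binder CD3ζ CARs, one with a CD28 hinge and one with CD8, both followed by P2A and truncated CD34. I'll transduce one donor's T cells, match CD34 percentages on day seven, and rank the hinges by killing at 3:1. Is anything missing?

**Best answer:** You're counting one thing and drawing conclusions about another. Proxies overstate success whenever the real outcome has additional requirements. In fly testes, the actin cones that separate sperm can move normally without enclosing them in membrane. Your CD34 could look equally normal on cells lacking receptor, and you'd call the difference a hinge effect.

Good P2A marker staining can coexist with almost no CAR in one member of a closely matched pair. The frequency and mechanism are unknown. Your binder won't be easy to stain, so run a reducing western on day five, before matching. Start with 0.2 µg/mL antibody against cytoplasmic CD3ζ and include untransduced cells. Go ahead if the extra, heavier CAR bands are comparable after correction for loading and CD34-positive fraction.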